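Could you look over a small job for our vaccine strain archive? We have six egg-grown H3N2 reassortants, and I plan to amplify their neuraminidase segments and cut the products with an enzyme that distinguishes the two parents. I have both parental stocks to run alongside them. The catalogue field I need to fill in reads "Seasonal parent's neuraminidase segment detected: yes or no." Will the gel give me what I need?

A parent's diagnostic restriction pattern, with proper controls, shows that its segment is present in the sample. That is all your catalogue field asks, so the gel will do.

Trouble arises when people use such a pattern to credit a segment with a trait. Digest-typed vaccine reassortants from eggs occasionally turn out to contain both parents' versions when sequenced, and nearly all have amino acid changes. Explaining a trait therefore takes sequencing of the tested stock and a comparison across verified clones. You are recording presence, and a positive result would remain true even with a second population or a mutation elsewhere in the segment.

Amplify the six stocks and both parents together, with a no-template control. Run cut and uncut products beside a size ladder. Check that the blank is empty and that the parents give their expected, distinct patterns, and repeat the run if either check fails. Then enter "yes" for every stock showing the seasonal parent's pattern, and file the gel image with the record.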